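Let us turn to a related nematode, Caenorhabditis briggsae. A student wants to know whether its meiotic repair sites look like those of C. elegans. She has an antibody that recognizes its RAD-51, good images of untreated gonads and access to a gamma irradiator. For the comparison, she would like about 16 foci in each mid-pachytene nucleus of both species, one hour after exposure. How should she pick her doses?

Visible foci can fall far short of predicted breaks. In wild-type C. elegans at this stage and time, one Gy adds about 0.7 foci, although standard yields predict two or more breaks. If our student trusts those yields, she will choose 7 or 8 Gy and see around ten foci.

Her better starting point is the target minus five, divided by 0.7, which comes to about 16 Gy. Even in C. elegans, that rule covers only about 10 to 30 Gy, and findings differ between labs. For C. briggsae it is just a first guess that she must test.

She should therefore give both species 0, 10, 20, 30 and 45 Gy and fix them at one hour. She counts nonapoptotic mid-pachytene nuclei in deconvolved stacks, taking at least six gonads per dose across two biological replicates. Then she interpolates separately for each species and confirms with new animals.

She should also compare focus positions with untreated controls, since in C. elegans 60 Gy erases the usual preference for chromosome arms.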